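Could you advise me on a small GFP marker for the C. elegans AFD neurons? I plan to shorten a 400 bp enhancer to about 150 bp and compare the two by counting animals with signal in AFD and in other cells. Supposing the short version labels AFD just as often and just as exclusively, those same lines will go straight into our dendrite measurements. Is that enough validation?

Yes, go ahead with the truncation. Shortening can mislead when activity from a core is taken to mean that the full enhancer has no need of its flanks. In the twk-16 reporter, a core retains some activity even though same-length flank replacements silence the complete element. You, however, will be measuring dendrites in the very lines you validated, so their performance is all you need to establish.

Clone the long and short fragments into the same reporter backbone. Recover at least three lines of each using the co-injection marker, and image them at the stage you will use for your measurements. Record AFD labeling frequency and labeling of other cells separately, judging any gap against the spread among lines. Make sure the dendrite is visible to its tip.

You don't need replacement constructs. Leave the promoter, spacing, junctions and orientation as they are, and once the short version matches the long one in frequency and specificity, adopt it and start measuring.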